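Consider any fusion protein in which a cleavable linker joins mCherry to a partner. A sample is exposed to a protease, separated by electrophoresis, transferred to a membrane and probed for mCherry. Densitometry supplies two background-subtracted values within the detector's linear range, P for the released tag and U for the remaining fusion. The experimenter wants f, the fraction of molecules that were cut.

Of N starting molecules, fN yield free mCherry and (1 − f)N remain whole. Each species must transfer, stay on the membrane and bind antibody. Call their resulting signals per molecule a and b, so that P = afN and U = b(1 − f)N.

Writing k = a/b gives P/U = kf/(1 − f), which rearranges to f = P/(P + kU).

The familiar P/(P + U) therefore requires k = 1. Linearity only shows that a and b are constant, and says nothing about their equality. For free mCherry, k can be small enough to understate cleavage fivefold or more. If k were 0.1, a half-cleaved sample would read as 9%.

To obtain k, blot equal amounts of fully cleaved and uncleaved material together and divide the first signal by the second. Measure it locally, since the bias's cause and generality remain unsettled.

Each cut also releases one partner, so blotting for that partner should return the same f. So should a transfer-free assay, such as FRET loss scaled between both controls. Until calibrated or confirmed in these ways, the raw ratio may be a large underestimate.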